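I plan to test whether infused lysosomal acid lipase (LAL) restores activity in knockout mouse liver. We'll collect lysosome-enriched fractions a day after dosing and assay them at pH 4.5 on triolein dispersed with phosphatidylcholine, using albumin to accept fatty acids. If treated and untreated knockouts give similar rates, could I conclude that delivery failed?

Your readout relies on an artificial droplet standing in for a biological surface. Such substitutes can lack contacts that a protein needs, making it look feebler than it is. Antibodies against the malaria parasite's coat, for example, can prompt immune cells to engulf real parasites at doses too low for coated beads, possibly because the natural coat holds them better.

In your assay, delivered enzyme could add only a small signal to the background from other liver lipases. Similar rates would therefore leave delivery unsettled.

LAL specifically needs negatively charged phospholipids for full activity. With phosphatidylcholine alone, even untreated knockout fractions can match wild type, leaving no deficit to correct. Save that emulsion for studying the other lipases. Instead, prepare 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), and first confirm that it separates wild type from untreated knockouts. Then assay each fraction with vehicle and with 20 µM of the LAL inhibitor Lalistat 2, and judge restoration by the difference between those rates.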